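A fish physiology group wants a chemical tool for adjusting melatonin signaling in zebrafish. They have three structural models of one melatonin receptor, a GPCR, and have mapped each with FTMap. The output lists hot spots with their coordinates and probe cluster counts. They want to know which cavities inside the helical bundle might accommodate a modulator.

Most people would first look for 16 clusters, the druggability benchmark for soluble proteins. But consider how a count arises. FTMap retains a few favorable clusters per probe type, so the total is limited. In a GPCR, orthosteric and lipid sites claim part of it, and another pocket's portion may be divided among neighboring spots. This probably helps explain why pockets scoring 7 to 13 can bind potent modulators.

Because a count is a share, compare positions within each model. Map only the seven-helix domain, with complete side chains, and retain pockets holding a top-three hot spot.

Because shares get divided, sum spots within about 5 Å in one cavity and rank again. Also accept the top three from FTSite, which groups neighbors and scores contacts. Label orthosteric and lipid sites by overlaying related structures.

Because shares shift with conformation, a pass in any model suffices.

This reasoning yields only candidates and does not cover membrane-facing sites. Summing has little validation, so try it on receptors with known modulators.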